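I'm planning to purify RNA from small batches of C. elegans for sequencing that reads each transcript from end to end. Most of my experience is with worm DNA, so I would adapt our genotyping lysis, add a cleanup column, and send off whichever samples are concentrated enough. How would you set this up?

Leave the genotyping lysis out. Worms heated in detergent and proteinase K give degraded RNA in roughly normal amounts, so damaged samples would pass your concentration cutoff. Put each batch, in 30 µL of RNAlater, into a tube precooled on dry ice with a steel bead inside. Allow 15 minutes on dry ice and 2 at room temperature. Add 600 µL of RLT buffer, mill for 4 minutes at 50 Hz, spin, and column-purify the supernatant with an equal volume of 70% ethanol. Send batches with an RNA Quality Number of at least 8.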